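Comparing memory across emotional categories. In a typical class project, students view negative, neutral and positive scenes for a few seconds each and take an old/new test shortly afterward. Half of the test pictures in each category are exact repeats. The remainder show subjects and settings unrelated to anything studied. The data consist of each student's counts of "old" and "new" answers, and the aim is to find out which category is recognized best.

The choice of score depends on what a correct rejection is meant to demonstrate. When a test includes altered versions of studied pictures, "new" may mean either that a change was detected or that the original was never retrieved. Such tests need a separately scored "similar" response if the question concerns noticing changes.

In this project, every unstudied picture is unrelated to the study set. It has no original to retrieve and no change to detect, so ordinary old/new analysis is appropriate.

For each student and category, find the hit rate, H = P(old | repeat), and the false alarm rate, F = P(old | unstudied). Use that category's own unstudied pictures, because emotion can alter willingness to answer "old." Calculate sensitivity as d′ = z(H) − z(F) and criterion as c = −[z(H) + z(F)]/2, where z is the inverse standard normal distribution function. To avoid infinite values, add 0.5 to each hit and false alarm count and 1 to each trial total. Compare categories with a repeated-measures analysis, and interpret differences in d′ as differences in recognition.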